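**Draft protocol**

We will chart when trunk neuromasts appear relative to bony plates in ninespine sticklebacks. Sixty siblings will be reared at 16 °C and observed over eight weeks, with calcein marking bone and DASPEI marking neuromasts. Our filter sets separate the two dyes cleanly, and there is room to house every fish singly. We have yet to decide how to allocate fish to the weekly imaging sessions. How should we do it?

**Comments**

Bleed-through is the obvious worry with two dyes, but your filters deal with that.

The open choice determines whether an animal is labelled once or many times. A label that works on first use needn't keep working on the same subject, and any decline gets mixed up with growing older.

In threespine sticklebacks, weekly calcein is fine, but repeated DASPEI is reported to label neuromasts unreliably. Nobody knows why, and other labs' results are mixed, so for ninespines this is only a suspicion. If it holds, restained fish would give low counts and falsely late appearances. Keep DASPEI to one exposure until you have checked.

1. Follow eight fish weekly with calcein alone, at 0.2% for 10 minutes, washing twice.
2. Give four new fish calcein each week, then 0.025% DASPEI for 15 minutes one or two days later. Confirm that these threespine doses label your species.
3. Rinse, image and retire those four, and order them by plate count.
4. Restain some spare fish with DASPEI for all eight weeks. If repetition is harmless, their counts should match those of stage-matched siblings stained once.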